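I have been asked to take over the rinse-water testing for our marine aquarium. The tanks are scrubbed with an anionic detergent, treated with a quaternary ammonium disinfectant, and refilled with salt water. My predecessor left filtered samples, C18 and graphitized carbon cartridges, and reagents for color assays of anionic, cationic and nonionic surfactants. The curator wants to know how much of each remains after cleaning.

The detergent and disinfectant carry opposite charges, so together they could read as disinfectant-free. Anionics mask cationics in dye assays, while cationics inflate cobalt thiocyanate readings of nonionics. C18 followed by carbon partly separates the charged classes, and pooling the eluates would undo that. I will dry and redissolve each separately, run all three assays on both, and only then add each class's amounts (concentration times extract volume) and divide by sample volume. Masking may persist, so I will check each extract with a cationic spike before trusting a nondetect.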